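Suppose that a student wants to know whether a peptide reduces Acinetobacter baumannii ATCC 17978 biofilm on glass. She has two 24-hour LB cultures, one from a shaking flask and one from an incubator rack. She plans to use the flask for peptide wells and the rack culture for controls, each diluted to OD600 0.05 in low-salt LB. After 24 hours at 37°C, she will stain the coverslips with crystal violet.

**1. What should she expect if the peptide does nothing?**

The peptide coverslips will still stain much more weakly. Under these conditions, a shaken starter gives far less biofilm than one left still, so her layout would make an inactive peptide appear effective.

**2. Doesn't diluting both cultures to 0.05 make the comparison fair?**

No. It equalizes turbidity, but the effect of how each starter was grown persists. Adding replicate wells would only measure the biased difference more precisely. Treated and untreated wells must share a starter condition.

**3. Which culture should she use, and how?**

She should use the unshaken rack culture for everything, as its heavier biofilm leaves more room to see inhibition. After mixing it and reading its OD600, she calculates starter volume = 0.05 × final volume ÷ OD600. A reading of 1.25 would require 2 mL made up to 50 mL. She should divide that suspension between peptide and control wells, compare their blank-corrected staining, and grow the starters for all repeats without shaking.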